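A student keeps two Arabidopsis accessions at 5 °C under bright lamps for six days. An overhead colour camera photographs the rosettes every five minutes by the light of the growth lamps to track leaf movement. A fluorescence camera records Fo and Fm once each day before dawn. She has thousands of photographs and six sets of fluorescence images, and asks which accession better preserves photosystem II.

**Question 1. When can frequent imaging distort an experiment on chilled plants?**

The concern arises when the same plants undergo saturating-pulse measurements more than once an hour over days of cold and strong light. Limited evidence suggests that this inhibits them, perhaps because damage outpaces repair. Long daytime interruptions of the light may also stress them.

**Question 2. Should this student take fewer photographs?**

No. Her colour camera only collects light already reflected from the leaves, so it adds neither flashes nor darkness. The only saturating pulse comes once daily before dawn. She can keep the five-minute schedule and use all her data.

**Question 3. How should she compare the accessions?**

She should calculate Fv/Fm = (Fm − Fo)/Fm for each plant on each morning. She can then fit a repeated-measures model with accession, day and their interaction, treating the plant as the replicate. A smaller decline has its usual meaning: that accession better maintains maximum photosystem II efficiency under these conditions.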